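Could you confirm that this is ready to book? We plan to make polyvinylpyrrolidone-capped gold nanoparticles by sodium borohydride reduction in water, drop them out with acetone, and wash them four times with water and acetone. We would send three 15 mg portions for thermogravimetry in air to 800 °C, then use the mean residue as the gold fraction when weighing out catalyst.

The commonest concern with nanoparticles is having too little residue to weigh, but 15 mg portions are ample for our balance. The step I would question is the conversion of everything left over into one substance. An unselective measurement adds in whatever else behaves like the target, and replicates simply repeat the excess. In one bacterial assay, for instance, all the Congo red dye lost from solution is credited to polysaccharide binding, although the antibiotic gentamicin can pull down dye by itself.

In your preparation, the reducing agent could supply the extra. Borohydride ends up as sodium borate, which is poorly soluble in acetone-rich liquid and does not burn away. With silver particles it can persist through repeated washes like yours. For gold this is my suspicion, but if it holds, you would add less metal than intended and underrate its activity per gram.

Please book the run, but treat even a flat residue as the most gold there could be, and send a fourth portion. We will weigh it, digest it in aqua regia and measure gold by plasma emission spectroscopy. Agreement would support using the residue. A shortfall would call for boron and sodium analysis, followed by ultrafiltration in plain water and a fresh assay if you want the salt removed. Weigh out your catalyst using the assayed fraction.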